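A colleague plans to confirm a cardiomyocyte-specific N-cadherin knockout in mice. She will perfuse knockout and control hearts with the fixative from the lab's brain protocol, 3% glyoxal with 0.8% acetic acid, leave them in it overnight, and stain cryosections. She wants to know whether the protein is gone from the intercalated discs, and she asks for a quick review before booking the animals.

The fixative needs changing. In mouse heart fixed overnight, that acid lowers N-cadherin signal-to-noise severalfold with at least one antibody. Control discs could look faint, and residual protein in a partial knockout could disappear into the background. Several other targets lose much less, so a good co-stain would not reassure her.

She should combine 7.5 mL of 40% glyoxal with 92.5 mL of PBS, adding neither acid nor ethanol. I would approve the plan with both genotypes perfused with this solution and fixed overnight at 4 °C.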